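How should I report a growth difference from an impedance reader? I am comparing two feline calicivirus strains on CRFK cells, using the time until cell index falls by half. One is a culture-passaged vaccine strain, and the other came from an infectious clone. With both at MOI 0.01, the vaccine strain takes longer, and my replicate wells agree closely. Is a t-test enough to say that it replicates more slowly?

Replicates share a stock, so they also share its defective interfering particles. Passaged material can carry enough to delay cell killing even at 0.01.

Run both viruses at 0.001, 0.01 and 0.1 in triplicate, making 0.001 your primary test. Triple that dose for both if any wells escape infection. Test the strain-by-dose interaction and confirm with supernatant titers. A delay at every dose supports your claim, whereas one restricted to heavier inocula is probably a stock artifact. The threshold is poorly established and varies, so check with an independent preparation.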